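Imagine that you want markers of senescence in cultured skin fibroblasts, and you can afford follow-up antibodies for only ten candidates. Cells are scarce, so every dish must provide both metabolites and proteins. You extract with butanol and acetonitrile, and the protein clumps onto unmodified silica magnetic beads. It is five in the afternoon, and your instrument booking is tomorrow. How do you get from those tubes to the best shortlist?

Most of you would add ordinary trypsin, leave the tubes on the bench and go home. That could shrink your candidate pool by a fifth or more, possibly because the clumps stay inaccessible without heat.

Would your quality report warn you? It might actually congratulate you on having so few missed cleavages. But it grades only the peptides you recovered, and your best marker could still be stuck to a bead.

So stay a little longer. For every 100 micrograms of protein, add 100 microliters of rapid digestion buffer with 5 millimolar TCEP and 20 millimolar chloroacetamide. Put in 10 micrograms of heat-stable rapid trypsin, and give it 40 minutes at 60 degrees Celsius and 1,000 rpm. Take off the liquid, add 50 microliters of 2.5 percent trifluoroacetic acid, and desalt.

This advice rests on limited evidence, so try both digests beforehand on spare cells, with about four equal portions apiece. Let identifications, coverage and reproducibility pick the digest, and only then pick your antibodies.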